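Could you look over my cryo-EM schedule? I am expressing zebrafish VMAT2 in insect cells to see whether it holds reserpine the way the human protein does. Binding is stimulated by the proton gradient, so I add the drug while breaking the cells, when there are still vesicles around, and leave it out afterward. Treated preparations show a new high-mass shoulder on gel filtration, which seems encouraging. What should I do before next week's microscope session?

Add reserpine again once the protein is pure, using 100 µM, in excess over transporter, for two hours on ice. Detergent-purified transporter can bind it without a gradient, whereas an extraction dose may leave nothing in the final pocket, however irreversible its reputation. Your shoulder demonstrates neither loading nor an oligomer. It may contain an insect-cell complex, so identify it by mass spectrometry against the host proteome. Findings vary among laboratories, so also freeze an aliquot without the second dose and see which map contains ligand.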